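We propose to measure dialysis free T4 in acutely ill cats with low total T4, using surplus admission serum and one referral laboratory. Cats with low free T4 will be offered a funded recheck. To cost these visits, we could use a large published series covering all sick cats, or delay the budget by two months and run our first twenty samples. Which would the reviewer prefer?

Drawing extra blood from frail cats is no objection, since you use surplus serum. The choice turns on the fact that your patients are picked by one measurement and then assessed by a related one. Those low on the first are more often low on the second, which an average over everybody conceals. The published series includes cats with normal total T4, so it would probably leave you funding too few visits.

I would run the twenty samples. In dogs, pooled figures overstate how often free T4 stays normal when total T4 is low. For sick euthyroid dogs in that subgroup, the proportion lies anywhere from 41% to 97% and can shift greatly with measurement conditions. Findings are mixed and the spread is unexplained, so for cats this is only a suspicion to check.

Request the laboratory's records for cats with low total T4. Use one admission sample per cat, one kit and one thaw, and budget from the cautious end of the exact binomial interval. Label no cat hypothyroid on admission results alone. Retest after recovery, provisionally borrowing the canine interval of two to four weeks after discharge.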